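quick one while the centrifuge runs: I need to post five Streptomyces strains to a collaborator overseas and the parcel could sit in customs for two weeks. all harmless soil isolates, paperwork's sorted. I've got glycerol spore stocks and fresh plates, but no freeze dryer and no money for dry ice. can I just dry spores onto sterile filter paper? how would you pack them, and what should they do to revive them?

Yes, dried Streptomyces spores should easily survive that at ambient temperature.

Harvest well-sporulated plates into a little sterile water, since glycerol dries poorly. Put 20 µl of dense suspension on each sterile disc and dry completely in the cabinet, one strain at a time. Wrap three or four discs per strain in sterile foil, label and bag separately, then seal in a sturdy container with silica gel.

Your collaborator should lay a disc on SFM or ISP2, wet it with 50 µl of sterile water, streak out from it and incubate at 28 to 30 °C for three to seven days. If nothing grows, they can shake a spare in TSB.

Keep a set on your bench and revive it when theirs arrives, to distinguish transit damage from poor preparation.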